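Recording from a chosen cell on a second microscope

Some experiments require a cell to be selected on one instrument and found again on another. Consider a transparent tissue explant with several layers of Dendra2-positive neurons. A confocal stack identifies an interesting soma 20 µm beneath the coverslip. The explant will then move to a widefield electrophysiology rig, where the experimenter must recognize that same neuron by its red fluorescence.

The mark must be unique in depth, since a widefield image superimposes cells. Even gentle 405 nm illumination leaves a column of red neurons. Primed conversion avoids this by using two colors, which act mainly at their common focus.

An ordinary scanning confocal suffices, but the objective matters greatly. At NA 1.30, expect a converted thickness near 4 µm for shallow targets and about double that at 50 µm depth. Near NA 1.05, the advantage is largely lost.

Set the power at the specimen to 2–4 µW at 473 nm and 1–2 mW at 635 nm. With both lines on at once, scan a disc of 4–5 µm within the soma at the fastest speed, about 2 µs per pixel. Allow several seconds to a minute, lengthening the exposure if necessary while leaving the blue low. Verify the mark in orthogonal views under 559 nm excitation.

Use spare explants to find the shortest exposure visible on the recording rig. Physiological effects have not been established, so compare marked and unmarked neurons before trusting the recordings.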